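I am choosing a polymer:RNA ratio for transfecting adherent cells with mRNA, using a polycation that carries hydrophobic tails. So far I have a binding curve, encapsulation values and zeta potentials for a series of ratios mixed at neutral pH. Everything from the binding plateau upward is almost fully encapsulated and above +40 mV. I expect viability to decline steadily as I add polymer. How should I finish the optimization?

Your carrier has hydrophobic tails, yet your measurements include no diameter. Such polymers can bind RNA completely at ratios too low to prevent clumping, even at the charge you report. Large clumps probably sediment onto the cells, so a low ratio may kill more cells and express more strongly than one with several times the polymer.

Prepare two, four and eight times the plateau ratio at a fixed RNA dose. Size each after the full complexation period, and in medium if possible, before assuming any order of viability. Then test them on cells.

For any micron-sized preparation, make an otherwise identical one at about pH 5.4, and include buffer alone and polymer alone as controls. If size drops and survival improves, aggregation is a likely cause. Images of labeled RNA at 4, 8 and 24 hours can reveal early, large puncta consistent with settling.

Finally, use your functional assay to pick a dispersed, tolerated formulation, trying higher ratios first. The supporting evidence is thin, so establish the cutoff for your own carrier.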